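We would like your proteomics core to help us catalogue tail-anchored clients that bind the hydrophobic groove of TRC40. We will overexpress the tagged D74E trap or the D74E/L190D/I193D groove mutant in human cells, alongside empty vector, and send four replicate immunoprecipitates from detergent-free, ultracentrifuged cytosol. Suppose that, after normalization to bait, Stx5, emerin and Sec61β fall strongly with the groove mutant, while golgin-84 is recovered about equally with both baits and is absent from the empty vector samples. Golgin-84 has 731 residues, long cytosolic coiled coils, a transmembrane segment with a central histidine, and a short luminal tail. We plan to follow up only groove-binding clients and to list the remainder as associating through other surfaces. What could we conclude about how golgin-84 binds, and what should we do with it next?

The tempting reading is that golgin-84 binds outside the groove. Its absence from the empty vector samples argues against bead background, and detergent-free ultracentrifugation makes recovery on membranes unlikely. Unequal bait recovery is covered by normalization, while the loss of Stx5, emerin and Sec61β argues against general rescue by endogenous TRC40.

However, those three proteins show only that the mutations disrupt binding of their own anchors. L190D/I193D places two negative charges in each subunit's groove without necessarily abolishing it. An anchor with a central histidine might tolerate that more polar surface, or even form a hydrogen bond or salt bridge with an introduced aspartate. Golgin-84 could therefore occupy both the normal and the altered groove while the controls behave exactly as intended. This is an inferred possibility, and the histidine's protonation state and position in the complex are unknown.

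Alternatively, the long coiled coils could contact another surface or a bridging protein. Golgin-84 might even use the groove while such a contact holds it in place when groove binding fails. Each explanation predicts equal recovery, so more replicates would not separate them. Changing the client would be more informative.

The supported conclusion is that golgin-84 associates with TRC40 in a manner insensitive to these two substitutions, with its binding site unresolved. It should stay in the follow-up rather than be listed as using another surface.

The next experiment should compare full-length golgin-84, an anchor deletion, a histidine-to-leucine variant and the anchor on a soluble carrier, each with both baits and with recovery normalized to soluble input. Binding that follows the anchor, and becomes sensitive to the groove mutations once the histidine is replaced, would strongly support groove occupancy. Undiminished binding without the anchor would establish another contact. Anchor-dependent binding seems the likelier outcome, with moderate confidence, although the specific role of the histidine is much less certain.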